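When has a fly larva been rescued? Suppose it cannot make enough moulting hormone, and you feed it cholesterol, the raw material. It may moult once, probably on leftover enzyme activity, and then stall. Score that first moult as a cure and you wrongly blame cholesterol supply. Any early milestone can be reached by things that never finish, so it inflates the success rate.

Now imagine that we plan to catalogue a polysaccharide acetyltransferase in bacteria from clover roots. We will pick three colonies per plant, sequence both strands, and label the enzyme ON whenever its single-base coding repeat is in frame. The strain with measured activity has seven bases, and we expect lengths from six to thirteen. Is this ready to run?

Our first moult is the open frame, and full development is acetylation. Tracts of ten and thirteen reach the milestone while lengthening the protein, so we may overcount active strains.

Staying in frame does not ensure function. One phosphorylcholine transferase loses detectable activity on gaining a single glycine, and we don't know why. Our enzyme may be more tolerant, but change the labels first. Seven is ON, while ten and thirteen are unresolved. Assay acetylation in several independent isolates of each, with active and frameshifted controls and the polysaccharide confirmed present, and promote only lengths that consistently give product.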